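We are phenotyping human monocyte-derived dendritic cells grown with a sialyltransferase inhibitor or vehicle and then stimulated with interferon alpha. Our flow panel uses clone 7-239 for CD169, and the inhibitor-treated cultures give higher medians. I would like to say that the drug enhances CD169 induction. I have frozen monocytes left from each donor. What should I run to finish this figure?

Repeat the comparison with clone 7D2. Your drug depletes the surface sialic acids that can hide Siglec-1 from 7-239, even though that antibody binds at nanomolar concentrations. Brighter staining could thus reflect exposure alone. Although 7D2 blocks ligand binding too, it is much less sensitive to masking and better reflects receptor amount.

Split each culture into buffer and neuraminidase arms, using the Clostridium perfringens enzyme at 0.4 U/ml for one hour at 37 °C. Follow sialic acid loss with MAL-II. Titrate and stain with each clone in separate tubes.

Within each culture, calculate the enzyme-to-buffer ratio of background-subtracted medians, then divide the 7-239 ratio by the 7D2 ratio. Values reliably above one, with steady 7D2, reveal masking. Support this by checking for increased GM3 liposome binding that Siglec-1 blockade prevents.

Claim enhanced induction only if 7D2 is also substantially higher with drug than with vehicle and surface biotinylation with immunoblotting agrees. The clones' behavior is known from an overexpressing mouse line, so these controls also validate it in your primary cells, which may show little masking.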